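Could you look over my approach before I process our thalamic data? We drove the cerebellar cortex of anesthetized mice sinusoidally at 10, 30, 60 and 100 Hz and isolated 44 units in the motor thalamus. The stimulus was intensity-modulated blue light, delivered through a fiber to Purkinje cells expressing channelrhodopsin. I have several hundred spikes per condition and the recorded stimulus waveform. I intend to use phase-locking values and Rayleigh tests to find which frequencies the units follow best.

Your approach suits this experiment. Those statistics can mislead when alternating electric current is passed through the cerebellum. There, Purkinje cells on differently oriented folds are probably excited on opposite half-cycles, giving thalamic neurons two firing peaks whose vectors cancel. You used light, which depolarizes the illuminated Purkinje cells together whichever way they face. That source of opposing phases is absent, so proceed with the standard analysis.

Assign each spike a phase θ from the recorded light waveform, and make the usual histograms. For each unit and frequency, calculate PLV = |mean(exp(iθ))| and run the Rayleigh test, correcting for your four frequencies. With N independent spikes, the uncorrected 1% level is about 2.1/√N. Thalamic bursts can push that higher, so check it by recalculating phases with periods unrelated to the light cycle.

Plot PLV and the proportion of significant units against frequency, and read the best frequencies from those plots. If spike counts differ greatly between conditions, ordinary pairwise phase consistency will avoid the upward bias that PLV has with fewer spikes.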